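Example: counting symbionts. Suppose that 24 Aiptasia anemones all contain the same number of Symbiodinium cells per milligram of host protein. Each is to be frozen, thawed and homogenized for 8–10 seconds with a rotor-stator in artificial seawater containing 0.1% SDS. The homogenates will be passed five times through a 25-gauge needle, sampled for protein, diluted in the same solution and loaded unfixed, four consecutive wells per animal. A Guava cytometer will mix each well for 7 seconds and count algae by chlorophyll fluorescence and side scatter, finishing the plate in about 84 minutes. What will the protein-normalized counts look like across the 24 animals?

Homogenization, needle shearing and SDS break up the host tissue and separate the algae, so that each passes the laser as one event. Because the protein sample comes from the same homogenate, normalizing removes differences in animal size.

The last wells wait about 84 minutes longer than the first, so could the detergent dissolve algae in the meantime? It would have to destroy the cells or strip enough chlorophyll to move them out of the counting gate. Symbiodinium in the host is a coccoid cell with a tough cellulosic wall, and its chlorophyll signal is far above that of host debris. In 0.1% SDS in seawater, over this time, the cells should remain intact enough and bright enough to count, whether or not they are alive. Mixing each well just before reading resuspends those that have settled.

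The 24 animals should therefore give essentially the same number of algae per milligram of protein, with modest scatter from pipetting, counting and the protein assay, and no meaningful decline from first to last.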